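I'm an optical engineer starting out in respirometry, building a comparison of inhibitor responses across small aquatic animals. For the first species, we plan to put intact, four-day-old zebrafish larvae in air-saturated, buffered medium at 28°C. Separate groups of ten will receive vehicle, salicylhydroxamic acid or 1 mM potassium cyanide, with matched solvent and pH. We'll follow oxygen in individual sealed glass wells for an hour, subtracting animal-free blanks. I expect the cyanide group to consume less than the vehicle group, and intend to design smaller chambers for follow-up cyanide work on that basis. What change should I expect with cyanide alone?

Cyanide blocks cytochrome c oxidase, which accounts for most of a larva's oxygen consumption, so the first issue is whether it gets there. Near neutral pH it is mostly hydrogen cyanide, which can escape from open solutions, but sealed glass wells should retain it. That uncharged form also crosses membranes readily, and four-day-old larvae exchange gases largely through their skin. At 1 mM, modest handling losses should leave plenty to inhibit respiration.

Could electrons reach oxygen by another route? Many aquatic invertebrates have an alternative oxidase that resists cyanide and is inhibited by salicylhydroxamic acid, which may matter for your later species. Zebrafish, like other vertebrates, lack it. Early zebrafish embryos can tolerate cyanide surprisingly well, but surviving is different from continuing to consume oxygen, and that tolerance declines with development. Brief agitation and the time needed for uptake might obscure the first few minutes, but neither should sustain respiration for an hour.

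As for the measurement, your blanks account for sensor drift and consumption in the medium, glass limits oxygen exchange, and matched pH removes the effect of adding an alkaline cyanide salt. Vehicle larvae could slow down if they depleted their wells, but that would show in the traces and would narrow the difference without reversing it.

I am confident you should expect a large decrease with cyanide alone, probably well over half once inhibition develops, although the exact fraction is less certain. A small residual rate should remain from other oxygen-consuming reactions and any incomplete inhibition. Go ahead as planned, and use that measured residual rate to size the smaller chambers.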